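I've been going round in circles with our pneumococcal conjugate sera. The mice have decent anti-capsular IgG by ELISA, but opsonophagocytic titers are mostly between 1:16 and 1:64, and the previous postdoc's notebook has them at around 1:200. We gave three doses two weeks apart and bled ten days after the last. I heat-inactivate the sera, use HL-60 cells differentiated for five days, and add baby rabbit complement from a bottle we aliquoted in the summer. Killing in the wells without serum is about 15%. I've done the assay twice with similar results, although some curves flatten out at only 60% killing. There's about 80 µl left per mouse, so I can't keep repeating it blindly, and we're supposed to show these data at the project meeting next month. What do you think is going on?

My best bet is weakened complement, with poorly differentiated HL-60 cells a close second. Curves that plateau at 60% suggest something other than antibody is limiting, and that also makes a 50% killing titer low and unstable. Your 15% background is acceptable, but doesn't show that the complement is active.

Leave the mouse sera alone and troubleshoot with a reference serum, ideally one the postdoc used, or 007sp. Cross your complement with a fresh, qualified lot, and your cells with a freshly differentiated, low-passage batch. Keep complement at minus 80, thaw it on ice and use it once. For cells, the usual conditions are 0.8% DMF and about 400 cells per bacterium, with good viability, CD35 up and CD71 down.

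If neither helps, check the bacteria, since too large an inoculum or a more heavily encapsulated stock reduces killing. Also confirm that the notebook used the same strain and titer calculation.

If the reference gives its expected titer and near-complete killing, your titers are probably real. ELISA can count antibodies to cell wall polysaccharide, so preabsorb with that, and a longer interval before the last boost may help next time.

Once the control works, rerun once in duplicate, using about 20 µl per mouse. If that isn't ready for the meeting, show the curves as provisional.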